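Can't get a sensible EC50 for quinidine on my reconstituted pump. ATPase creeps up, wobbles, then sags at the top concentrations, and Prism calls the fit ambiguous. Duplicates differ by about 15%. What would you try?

You're probably fitting a sigmoid to a bell-shaped response. If your pump is P-gp, quinidine commonly stimulates at low concentrations and inhibits at high ones, leaving Prism no plateau to find.

- Refit your existing data first. Use only the rising limb, fix Bottom to the vehicle rate and the Hill slope to 1, and call the EC50 apparent.
- Repeat in triplicate with twelve twofold dilutions down from 300 µM, since 15% scatter can swamp modest stimulation. Keep DMSO constant, mix the protein stock before dispensing, and start and stop with a multichannel.
- Subtract matched vanadate blanks, keep ATP consumption below 10%, and include 30 µM verapamil as a P-gp positive control.
- Fit the full curve with Y=(V0+(Vmax-V0)*X/(K1+X))/(1+X/K2), using unlogged concentrations. K1 describes activation and K2 inhibition, and 5 and 100 µM are reasonable starting values.

To rule out an artificial sag, add your top quinidine concentration to a phosphate standard and check for cloudiness or altered signal. If verapamil also barely stimulates, suspect the preparation, particularly residual detergent, and try another round of Bio-Beads.

If clean data still fit ambiguously, the two phases overlap too much to separate. Report the peak fold stimulation and the concentration giving half that increase.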